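Detergent lysis is meant to make infected samples safe to leave containment. Unheated SDS looks excellent against free hantavirus, but infected cells can remain infectious after it, possibly because their thick lysate shelters the virus. So a chemical's effect on something in its biological surroundings can be much weaker than its effect on the cleaned version.

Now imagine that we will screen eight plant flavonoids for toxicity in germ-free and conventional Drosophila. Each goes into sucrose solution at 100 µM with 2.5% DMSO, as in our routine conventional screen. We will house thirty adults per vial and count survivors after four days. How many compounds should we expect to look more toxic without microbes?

Line the cases up. The conventional fly resembles the virus among cell contents, the germ-free fly resembles the free virus, and DMSO stands where the detergent stood. We can't infer physical shielding, since the cause in flies is unknown. But 2.5% DMSO alone can kill germ-free adults while conventional ones survive. All eight compounds could therefore look toxic, even if all are harmless.

Adding a control would uncover this only after you had spent your flies. Build the screen around 0.25% instead, using 40 mM stocks, and rerun the conventional flies at that level too. Verify it by comparing vehicle with solvent-free food in every microbial condition, including any recolonized flies, and score each compound against that condition's own vehicle.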